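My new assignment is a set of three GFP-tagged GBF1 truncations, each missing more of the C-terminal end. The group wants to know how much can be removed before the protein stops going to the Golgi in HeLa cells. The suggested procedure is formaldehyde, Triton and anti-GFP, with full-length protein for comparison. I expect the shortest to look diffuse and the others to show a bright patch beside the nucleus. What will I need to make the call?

A stained patch is what remains visible after crosslinking, detergent, antibodies and a choice of exposure. It need not reflect the proportions in the living cell. With GBF1 in HeLa cells, a truncation can be missing about four-fifths of its Golgi share and still give a convincing patch. A diffuse mutant on the next coverslip would not protect me from that mistake. Fixation also sometimes erases the real targeting of GBF1 truncations, so I couldn't trust the diffuse one either.

What I chiefly need, then, is a live number. I'll express all four constructs at similar, near-endogenous levels, plus GFP alone to tell me what cytosol lying over the Golgi scores. For an independent label I'll give 1 µM BODIPY TR ceramide on BSA for 30 minutes at 37°C, wash, and allow a 30-minute chase. The confocal stage stays at 37°C. I must catch the dim cytosol without clipping the Golgi, because most of the protein may be in that haze.

I'll threshold the red channel for the Golgi, trying the image mean plus five standard deviations first, and use the green channel's mean for cell outlines. After I've inspected the masks, one rule applies to everything. With background subtracted, my score is 100 × summed GFP in the Golgi / summed GFP in the cell. I want 20–30 cells per construct, spread over independent transfections. Full-length protein may have just a tenth there, and I won't read a lower score as no binding at all.

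Pelleting crude membranes is no shortcut, as badly targeted mutants come down as well. Function would be a separate test with endogenous GBF1 inactivated.

Labs don't all get the same outcome from fixation. Before using a stained figure, I'll confirm that full-length protein, truncations and GFP keep their live shares after fixation and after Triton, using the same settings and a durable marker, and that anti-GFP agrees. I'm booking the heated confocal and will place the boundary from the live scores.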